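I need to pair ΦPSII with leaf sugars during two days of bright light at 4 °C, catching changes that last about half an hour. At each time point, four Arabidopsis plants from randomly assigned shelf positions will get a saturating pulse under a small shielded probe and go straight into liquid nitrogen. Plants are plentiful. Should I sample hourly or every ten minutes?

Uneven lighting is the usual worry, but random positions keep it from masquerading as a time trend. I also notice that my probe acts on the process it reads, so one measurement could influence the next. Chilled Arabidopsis pulsed more often than hourly can reportedly become substantially inhibited, which would exaggerate cold injury.

That requires the same plant to be pulsed again, though. Mine are frozen after their first flash, and the shield keeps it off their neighbours. Each plant's exposure is identical under either schedule.

I can therefore let the kinetics decide. Hourly points could miss a half-hour change altogether, so I'll sample every ten minutes, with four fresh plants each time.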